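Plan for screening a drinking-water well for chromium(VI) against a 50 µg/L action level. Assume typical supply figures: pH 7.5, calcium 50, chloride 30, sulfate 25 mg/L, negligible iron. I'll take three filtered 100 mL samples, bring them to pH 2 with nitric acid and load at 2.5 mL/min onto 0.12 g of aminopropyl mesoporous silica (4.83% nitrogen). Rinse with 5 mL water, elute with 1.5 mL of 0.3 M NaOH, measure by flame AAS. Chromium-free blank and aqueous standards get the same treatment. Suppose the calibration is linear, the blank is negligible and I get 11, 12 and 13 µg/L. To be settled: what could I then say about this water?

The standards lack the well's sulfate and chloride, which compete with HCrO4⁻ for the protonated amines. If that competition reduced retention, the samples would read low despite a linear calibration.

The sorbent holds about 3.45 mmol of nitrogen per gram, giving roughly 0.41 mmol of sites. Each sample brings 0.026 mmol of sulfate, 0.085 mmol of chloride and, even at the action level, only 0.0001 mmol of chromium. Sulfate is the stronger competitor, but could occupy only about 13% of the nominal sites if all of it bound as the divalent ion. Chloride is minor beside the 1 mmol or so of nitrate from acidification, which the standards also receive. Calcium and chromium(III) are cationic at pH 2 and should pass through the positively charged bed.

The extra competition might lower recovery modestly. However, for water at 50 µg/L to read 12, recovery would have to fall to about a quarter of that of the standards, which is implausible at this loading. Incomplete elution would affect samples and standards alike, and with negligible iron there is little ferrous ion to reduce the chromium.

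The mean is 12 µg/L, with a standard deviation of 1 and a 95% confidence interval of about 9.5 to 14.5 from replicate scatter. The water, as sampled, contains roughly 12 µg/L of dissolved chromium(VI), comfortably below the action level.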